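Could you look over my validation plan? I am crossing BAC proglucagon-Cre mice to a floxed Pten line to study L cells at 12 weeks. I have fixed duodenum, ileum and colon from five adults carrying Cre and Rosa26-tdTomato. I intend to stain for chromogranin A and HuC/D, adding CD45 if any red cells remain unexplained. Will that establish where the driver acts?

Change the panel to GLP-1, vimentin and α-smooth muscle actin (αSMA). This driver also recombines in hormone-negative mesenchymal cells of the villus core, which your endocrine, neuronal and leukocyte stains would leave unidentified. They appear after birth and can apparently drive a knockout phenotype, although the evidence is limited to one tumour suppressor.

1. Score the lamina propria as a primary compartment, separately from epithelium. Include proximal duodenum and many villi, because labelling is clustered.
2. Look for red spindle-shaped cells and lacteal-like strands in confocal stacks. Some stain for vimentin and others for αSMA. Judge position, shape and hormone together, since some L cells also express vimentin.
3. For each mouse and region, divide red GLP-1 cells by all GLP-1 cells for coverage, and by all red cells, stroma included, for specificity. Report the fraction of villi with red cores.
4. If stroma is labelled, test Pten expression and recombination in separated epithelial and stromal fractions. Repeat the tracing in knockouts, where these cells may expand.

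If both compartments express Pten, confirm any phenotype with an epithelium-restricted driver before crediting L cells.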